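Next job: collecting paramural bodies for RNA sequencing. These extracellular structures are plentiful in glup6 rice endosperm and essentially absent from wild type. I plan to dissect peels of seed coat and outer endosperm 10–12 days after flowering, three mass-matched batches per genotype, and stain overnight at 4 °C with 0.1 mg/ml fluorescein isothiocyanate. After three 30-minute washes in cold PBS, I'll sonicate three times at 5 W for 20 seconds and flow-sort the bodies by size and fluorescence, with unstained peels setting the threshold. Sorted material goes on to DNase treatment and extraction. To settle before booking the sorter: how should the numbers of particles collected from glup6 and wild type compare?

Expect plenty of sorted particles from both genotypes, possibly in similar numbers. There may be an excess from glup6, but wild type is unlikely to be near zero.

Could ordinary seed debris pass this gate? Very easily. No antibody or other selective reagent is involved, and fluorescein isothiocyanate couples covalently to accessible protein amines, so washing won't remove it from other structures. Sonicated peels will release abundant protein bodies, aleurone grains and wall fragments with attached cytoplasm. Many will be a few micrometres across, overlapping with paramural bodies. Unstained peels only set the autofluorescence threshold, which all this labelled material can exceed.

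The glup6 collection will therefore be a mixture, and its RNA can't simply be assigned to paramural bodies. Before booking a full sort, I'll run a pilot with stained wild type as the negative control, look for a population unique to glup6, and check it by microscopy. If none separates, I'll need a more selective label. I'll also sequence the matching wild-type fraction as background.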